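Equal fluorescence in two dishes of dextran-fed cells is easily misread as equal uptake. Latrunculin A slows the dye's entry, but also its release, so treated fly cells catch up during a long incubation. A one-minute pulse exposes the defect.

Low CD16a receptor on immune cells in mouse tumours is just as easily misread as failure of a drug that prevents its shedding. The drug protects it in blood, and synthesis and internalisation probably differ in tumours. Neither signal isolates the process of interest.

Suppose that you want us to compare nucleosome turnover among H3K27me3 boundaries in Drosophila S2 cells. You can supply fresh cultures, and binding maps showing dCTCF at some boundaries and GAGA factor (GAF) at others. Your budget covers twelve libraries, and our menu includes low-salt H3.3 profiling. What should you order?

You need a rate, and that menu item measures a balance of gains and losses. Like dextran, H3.3 might collect where exit is slow, making sluggish boundaries seem active. Unlike the dextran mechanism, this one is untested, and as with CD16a, the proxy's reliability depends on where you look.

H3.3 and turnover agree genome-wide and rise together at GAF sites. At dCTCF-bound boundaries, however, H3.3 peaks while labelled turnover is below that of flanking chromatin. Order CATCH-IT metabolic labelling alongside H3.3 and nucleosome density. Group boundaries by proteins bound within 1 kb, use GAF as the positive control, and read turnover from labelling after accounting for occupancy.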